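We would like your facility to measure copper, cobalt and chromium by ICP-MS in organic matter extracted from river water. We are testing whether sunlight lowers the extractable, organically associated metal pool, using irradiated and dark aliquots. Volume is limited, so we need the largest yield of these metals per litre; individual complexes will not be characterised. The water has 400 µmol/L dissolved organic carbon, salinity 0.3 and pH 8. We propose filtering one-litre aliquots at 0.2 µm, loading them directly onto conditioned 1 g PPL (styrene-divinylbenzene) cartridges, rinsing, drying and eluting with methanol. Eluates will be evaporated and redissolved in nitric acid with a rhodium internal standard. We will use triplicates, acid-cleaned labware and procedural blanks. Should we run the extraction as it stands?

Let's start with what the ICP-MS will count, which is metal that sticks to the cartridge, survives the rinse and comes off in methanol. A complex that runs straight through is invisible. Could you be overloading? A litre holds 4.8 mg of carbon, about 0.5% of the sorbent mass, so capacity is fine. The rinse removes what little salt there is, evaporation removes the methanol, and your blanks track contamination.

But will the complexes stick? PPL retains mainly by hydrophobic interaction, and at pH 8 the carboxyl groups of river humic and fulvic acids are ionised. Much of the material that binds these metals should therefore pass to waste. Sunlight also tends to make organic matter more polar, so already marginal retention could fall without any metal being released. At pH 2, those groups are largely protonated, and I'd expect considerably more organic matter to be retained.

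The catch is that protons also displace metals, which is presumably why you left the pH alone. So which effect wins? Chromium(III) and cobalt(III) complexes exchange ligands very slowly and should largely survive a brief acidification. Weakly bound cobalt(II) and copper will be partly lost. Copper is the closest call, since it exchanges quickly, although it also binds very strongly, and retaining much more ligand could offset that loss.

If you wanted intact native complexes, that would argue for pH 8. But you want the most metal per litre from an operationally defined pool, and on balance I expect acidification to give more, with most confidence for chromium and least for copper. That uncertainty is worth one small split of spare water, extracted at both pH values, before you commit the experimental aliquots.

So I wouldn't load it as it stands. After the light or dark exposure, filter, acidify every aliquot and blank to pH 2 with ultrapure HCl just before loading, and rinse with 0.01 M HCl. Then dry and elute as planned, and report the result as the pool extractable by PPL at pH 2.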